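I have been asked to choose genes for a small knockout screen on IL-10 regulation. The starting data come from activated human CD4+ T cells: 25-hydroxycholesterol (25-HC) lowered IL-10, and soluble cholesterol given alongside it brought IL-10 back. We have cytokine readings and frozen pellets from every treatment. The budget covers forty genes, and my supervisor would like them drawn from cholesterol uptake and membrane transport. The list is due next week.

Most people would take the rescue as proof of cholesterol shortage and strike the biosynthetic enzymes off the list. That only works if synthesis stayed repressed in the rescued cells. Feedback regulation says it should, but soluble cholesterol given with 25-HC can bring SREBP-2 target genes back up. I could be discarding the very enzymes that matter.

So the pellets come first. For each donor I need vehicle, 25-HC, cholesterol alone and the combination, with qPCR for LDLR, HMGCS1, FDFT1 and DHCR7. I will subtract reference Ct from target Ct to get ΔCt, calculate 2^(−ΔCt), and divide by the same donor's vehicle value.

The combination decides my list. If its transcripts remain low while IL-10 returns, cholesterol probably bypassed the block, and transport genes are a sensible focus. If they rebound, I cannot separate cholesterol supply from restarted synthesis or neutralisation of 25-HC, and the enzymes stay in.

Next I will titrate atorvastatin around 5 µM, with and without 250 µM mevalonate. A fall in IL-10 that mevalonate reverses would support a need for pathway activity. Mevalonate might well fail against 25-HC, which also represses later enzymes. To judge the side branches, I will ask whether prenyltransferase inhibitors copy the statin, and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol undoes it. I also want cellular cholesterol measured before anyone says "depleted", remembering that a total can hide changes in one membrane pool.

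If the genes do rebound, my covering note will say that cholesterol counteracted 25-HC and that IL-10 tracked pathway expression. A claim about flux would need isotope tracing, and c-Maf, should it recover too, goes in only as a candidate mediator. I will keep some uptake genes, since lipid supply may still contribute. The rebound is unexplained and may depend on formulation and timing, so I will repeat the four treatments under the screen's longer culture conditions.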